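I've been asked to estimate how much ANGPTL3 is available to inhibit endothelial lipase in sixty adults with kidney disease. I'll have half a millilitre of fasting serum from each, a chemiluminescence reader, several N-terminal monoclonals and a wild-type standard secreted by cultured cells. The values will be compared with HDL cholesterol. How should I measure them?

I'm after the working share of a protein, yet antibodies may recognise it whether it works or not. Whenever several things feed one reading, crediting it all to one of them inflates that one, especially if the controls lack the others. People fermenting digested food with stool bacteria meet this: acids arriving with the food are missing from the water control, and get credited to the microbes.

So what might serum hold that my standard mostly lacks? Inhibiting this lipase takes a trimer, and cultured cells secrete mainly trimers. In serum, though, most ANGPTL3 appears to be full-length monomer, which is inactive judging by mutants. An ordinary two-epitope sandwich counts both. In healthy people I'd expect more than a twofold overestimate, and I can't assume the same ratio in these patients.

I'll split one N-terminal monoclonal, biotinylating half for capture and labelling half for detection. A captured monomer then has no site left for the detector. After checking the standard's trimer content by blue native PAGE, I'll fractionate pooled serum on Superdex 200 and look for a single early peak. Spiked wild type should raise that peak, while the monomeric L124A mutant should barely move it. Then I'll compare HDL with trimer concentration, reporting total alongside.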